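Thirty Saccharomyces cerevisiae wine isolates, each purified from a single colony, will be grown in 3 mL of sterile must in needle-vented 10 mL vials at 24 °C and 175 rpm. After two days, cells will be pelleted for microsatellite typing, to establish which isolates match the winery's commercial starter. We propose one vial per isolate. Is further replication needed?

Small, vented, agitated cultures invite caution, because mixing also alters gas exchange and can make metabolism differ between vessels. Shaking this fill can scatter fermentation rates and raise acetic acid and acetaldehyde far above wine levels, probably through oxygen uptake. The evidence across labs is mixed, so anyone comparing those traits should check it against static 5 mL vials.

To mislead, however, the change must reach the quantity measured. These cultures may well make abnormal wine, but you are reading inherited repeat lengths in DNA, which do not depend on how much acetic acid the cells release. Additional vials would return the same genotype.

1. Grow one shaken vial per isolate as drafted, and one of the starter.
2. Pellet the cells and extract their DNA.
3. Type them with the usual PCR controls, and compare each profile with the starter's.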